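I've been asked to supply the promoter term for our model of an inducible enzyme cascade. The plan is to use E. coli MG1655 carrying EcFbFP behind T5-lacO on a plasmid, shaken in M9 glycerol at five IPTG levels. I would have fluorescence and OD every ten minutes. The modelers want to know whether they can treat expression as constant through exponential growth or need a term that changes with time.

The reporter is the first thing I have to change. In this setup, EcFbFP fluorescence/OD falls steadily through exponential growth, while YFP from the same promoter stays almost level. If I fitted that curve, I would hand over a promoter shutdown term that really describes my choice of protein, and every cascade prediction would inherit it.

I'll put iLOV in its place. It is also flavin-based, but it gets rid of the decline and follows YFP closely over a wide IPTG range. Moving to glucose would only soften the EcFbFP slope, and an LVA degradation tag wouldn't fix it.

I also need a benchmark before I assign any trend to the promoter, so I'll build a YFP version with the same promoter, vector and host. One well-aerated plate will hold replicate wells of the iLOV strain, the YFP strain and nonexpressing cells, all in M9 glycerol at each of the five IPTG levels. I'll read iLOV at 450 nm excitation and 495 nm emission, read YFP in its own channel, and record OD alongside them.

For each channel and time point, I'll calculate the corrected signal as the reporter strain's fluorescence/OD minus the nonexpressing cells' fluorescence/OD. Then I'll compare the shapes of the curves during exponential growth, at about OD 0.4 to 0.8. The proteins differ in brightness, so only their trends need to agree.

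If both are level, as I expect, I'll tell the modelers to use one constant expression level per IPTG concentration. If both change together, I'll give them that shared trend to fit. If iLOV departs from YFP, I'll measure reporter mRNA and base the promoter term on that.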